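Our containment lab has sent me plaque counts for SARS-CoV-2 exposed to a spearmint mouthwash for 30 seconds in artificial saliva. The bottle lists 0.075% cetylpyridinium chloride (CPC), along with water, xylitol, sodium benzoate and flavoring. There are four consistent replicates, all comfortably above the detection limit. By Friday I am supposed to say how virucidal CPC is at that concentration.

A rinse's titer reduction reflects everything in the bottle, including ingredients that suppress the active. Benzoate weakens CPC, so these counts probably understate it, possibly by orders of magnitude. I will report log10(control titer / treated titer) for this mouthwash only. To answer Friday's question, I will request CPC alone, CPC with benzoate added back, and the rinse, matched for concentration, pH, saliva and timing. If both CPC preparations leave no plaques, we will shorten exposure. The supporting evidence is slim and in vitro, so I cannot substitute a numerical correction.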